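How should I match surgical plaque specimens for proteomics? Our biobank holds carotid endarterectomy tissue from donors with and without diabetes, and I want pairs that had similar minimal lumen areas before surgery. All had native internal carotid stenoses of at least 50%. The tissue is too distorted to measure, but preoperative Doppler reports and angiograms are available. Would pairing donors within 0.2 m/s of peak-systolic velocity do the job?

Equal velocities can hide a twofold difference in area. Beyond about 7 mm, longer narrowings tend to have faster jets for a given lumen, so you could pair a short, tight plaque with a long, more open one.

Go back to the angiograms and measure each lesion from end to end in diastole, choosing the projection where it is longest. Include the mildly narrowed shoulders. With that length L in mm and the highest systolic and end-diastolic velocities in m/s, compute 0.31 × L/(systolic − 2.02) and 0.12 × L/(end-diastolic − 0.63). Each approximates area in mm², which is what you should match on. At a systolic 3.0 m/s, for instance, a 10 mm lesion works out near 3 mm² and a 19 mm lesion near 6 mm².

Revisit donors whose two estimates clash, and flag lesions under 7 mm. Set aside velocities near or below the subtracted constants, areas exceeding the normal distal lumen, heavy calcification, near-occlusion and contralateral stenosis of 50% or more.

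Independent support is uneven, so confirm with densitometry in a subset that your pairs really are closer in area.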